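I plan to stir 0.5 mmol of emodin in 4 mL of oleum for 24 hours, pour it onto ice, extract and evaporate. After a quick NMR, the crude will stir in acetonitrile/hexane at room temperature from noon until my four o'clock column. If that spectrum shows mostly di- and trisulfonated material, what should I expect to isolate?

Your spectrum and your column are separated by hours in which nothing has stabilised the mixture. Bonds can go on breaking during handling. Disulfide-linked proteins, for instance, can come apart while being prepared for a gel, probably because a buried thiol escapes blocking and attacks the link.

Your surviving reactants are presumably acid and water, which can reverse sulfonation, so the spectrum will overpredict your polysulfonated fractions.

Expect essentially one monosulfonic acid. You couldn't deduce this from directing effects, but emodin sheds all its extra sulfonic acid groups within about three hours under those conditions, leaving no disulfonated isomer. Keep the whole crude together, confirm by NMR that both layers and any solid have converged, and then run silica with 10:1 ethyl acetate/ethanol.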